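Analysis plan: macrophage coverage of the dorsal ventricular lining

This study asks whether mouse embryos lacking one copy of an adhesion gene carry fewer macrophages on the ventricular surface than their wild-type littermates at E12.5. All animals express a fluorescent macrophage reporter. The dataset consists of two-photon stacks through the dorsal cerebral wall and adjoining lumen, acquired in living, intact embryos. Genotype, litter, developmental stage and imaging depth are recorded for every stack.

A hasty report of cells per image would confuse macrophage density with the amount of curved lining that each stack happens to include. We will therefore trace the surface in three dimensions and divide the attached-cell count by its area.

We also considered whether preparation could have removed cells. That happens when the ventricle is cut open and processed for staining, including on cryosection slides, and it is the reason to protect thick slices with a second agarose embedding. These stacks were acquired in intact, living animals, with no sectioning or washing. We will accordingly analyze them directly, with no added embedding experiment or adjustment for loss.

An observer blind to genotype will mark reporter-positive cells as attached to the lining, free in the lumen, or inside the wall. Only depths where cells and the tissue boundary are clearly resolved will qualify. Counts and areas will be summed to give one density per embryo, and genotypes will be compared among closely staged animals with litter as a blocking factor. Conclusions will cover the superficial dorsal region imaged.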